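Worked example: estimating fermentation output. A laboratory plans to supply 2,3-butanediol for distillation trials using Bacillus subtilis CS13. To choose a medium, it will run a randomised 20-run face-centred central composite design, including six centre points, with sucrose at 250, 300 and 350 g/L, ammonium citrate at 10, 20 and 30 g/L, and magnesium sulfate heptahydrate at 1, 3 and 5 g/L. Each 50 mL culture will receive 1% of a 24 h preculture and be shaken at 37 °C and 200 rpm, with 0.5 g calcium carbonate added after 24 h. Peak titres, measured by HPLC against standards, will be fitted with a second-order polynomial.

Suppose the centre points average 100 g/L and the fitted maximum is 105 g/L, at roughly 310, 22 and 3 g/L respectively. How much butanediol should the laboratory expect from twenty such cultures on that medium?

The laboratory should expect about 105 g of butanediol in the pooled broth, if it harvests at peak titre. Twenty cultures of 50 mL make 1.0 L, and each contributes about 5.25 g.

It is worth checking that the sugar can support this titre. One mole of sucrose (342 g) yields at most two moles of butanediol (180 g), so 310 g/L sets a ceiling of roughly 163 g/L. The prediction is about 64% of that, which leaves room for biomass, by-products and unused sugar.

A fitted maximum can be slightly optimistic, but this one lies well inside the tested ranges and close to the centre, where six cultures averaged 100 g/L. Even if the predicted improvement vanished entirely, the output would fall by only about 5%. The production cultures also have the same volume and shaking conditions, so their oxygen supply should match that in the design.

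A sensible planning figure is therefore 100 to 105 g of butanediol, in about a litre of feed, before distillation losses.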